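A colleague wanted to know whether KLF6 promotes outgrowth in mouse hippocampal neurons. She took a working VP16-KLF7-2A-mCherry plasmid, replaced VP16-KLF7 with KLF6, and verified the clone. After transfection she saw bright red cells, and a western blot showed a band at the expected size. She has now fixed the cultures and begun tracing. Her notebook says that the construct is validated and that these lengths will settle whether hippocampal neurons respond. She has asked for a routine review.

The checks establish expression, but they cannot establish full activity. In rat cortical neurons, the KLF6-2A-mCherry design can cost more than half of the growth response, despite serving well for its close relative VP16-KLF7. The reason is unknown. Residues left behind by 2A, incomplete separation, and reduced expression are all possible. A flat result here could therefore reflect the plasmid and say little about hippocampal neurons.

The essential repair is to restore the stop codon and express wildtype KLF6, untagged, from a CMV vector. She should mark cells with a second plasmid encoding EGFP, using 0.2 µg of it for every 0.8 µg of KLF6 plasmid or matched EBFP control. After two to three days, she should confirm raised KLF6 in green cells by staining, trace at least 200 per condition, and compare culture means from three or more litters.

The penalty is thinly documented and may differ in mouse cells. She can measure it by including her original clone and calculating (linked − control)/(untagged − control) from mean lengths. Only a value near one justifies keeping that clone.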